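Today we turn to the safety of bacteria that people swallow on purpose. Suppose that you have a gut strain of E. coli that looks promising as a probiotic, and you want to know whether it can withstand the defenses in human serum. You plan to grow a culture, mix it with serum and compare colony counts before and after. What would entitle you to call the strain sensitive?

Those counts come from cells that spent the previous day in a medium you chose, usually LB, and that choice can decide the answer. Take Nissle 1917. Grow it in LB and human serum kills it. Grow it in M9 glucose and it multiplies dozens of times over in that serum. Collect it, uncultured, from the feces of mice carrying only Nissle, and it resists as well. What protects it is unsettled, and the flask and the mouse need not work the same way.

So you set up two cultures, one in LB and one in M9 with 0.5% glucose and 1 mM thiamine, and shake them for 24 hours at 37 °C. You wash in PBS, adjust to 2 × 10⁷ cells/mL and put 25 µL into 75 µL of pooled serum. You count at zero and after three hours standing at 37 °C, with Nissle alongside to show that the reversal appears in your hands.

Killing after LB alone cannot clear your strain. If either culture survives, treat the strain as potentially serum resistant.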